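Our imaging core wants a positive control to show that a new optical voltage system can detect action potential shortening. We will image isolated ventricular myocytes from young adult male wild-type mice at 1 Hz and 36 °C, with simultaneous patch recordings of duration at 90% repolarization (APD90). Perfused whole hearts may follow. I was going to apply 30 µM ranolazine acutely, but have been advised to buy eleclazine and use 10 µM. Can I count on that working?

Yes, for your isolated cells. At that rate and temperature, 10 µM eleclazine shortens APD90, and it needs no disease model to do so. Your original treatment would lengthen APD90, even though ranolazine inhibits late sodium current and these cells have almost none of its usual potassium off-target, IKr. A correctly working imager would appear to fail its positive control.

Take a baseline, add eleclazine, and express each cell's response as a percentage of its starting APD90. Compare that with vehicle recordings of equal length, then check that the optical and electrode measurements agree. This is enough for an instrument test. A claim that late current causes the response would also require shortening by an unrelated selective blocker.

The yes covers acute exposure in isolated cells, and whole hearts need their own pilot. When you reach them, measure APD90 before and during treatment against time-matched vehicle, and adopt the drug if it shortens there. For the present validation, buy the eleclazine.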